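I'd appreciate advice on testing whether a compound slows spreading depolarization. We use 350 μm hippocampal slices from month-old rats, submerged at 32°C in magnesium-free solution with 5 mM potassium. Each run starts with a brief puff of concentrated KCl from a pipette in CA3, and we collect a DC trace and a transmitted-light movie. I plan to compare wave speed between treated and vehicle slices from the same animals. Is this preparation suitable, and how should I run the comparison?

Yes, keep your rats and your chamber. Submerged rat slices are a poor choice when an experiment waits for spreading depolarization to arise spontaneously in this solution, because they mostly produce seizure-like events. You start each wave with focal potassium, which works in rat tissue, so those low spontaneous rates have no bearing on your design. An ordinary speed comparison is appropriate.

1. In a few untreated slices, find a puff pressure and duration that reliably launch a wave. Fix those settings and the pipette position for the experiment.

2. Randomly assign slices from each rat to compound or vehicle. Match temperature, flow, incubation time and time in the recording solution.

3. Record a baseline, deliver the puff, and continue until the wave has finished crossing the field. Use the first evoked wave from each slice, so that incomplete recovery does not affect speed.

4. Confirm each wave by a large negative DC shift together with an optical front travelling away from the pipette. Any seizure-like bursts will give smaller shifts and weak, nearly simultaneous brightening.

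5. With treatment labels hidden, place several regions along the same tissue layer, beyond the area reached directly by the puff. Define arrival as the time when each region reaches half of its peak transmission change.

6. Plot distance along the layer against arrival time. The fitted slope is the speed, which you can report in mm/min.

7. Report slices in which no wave propagated separately for each group. Do not enter them as zero speeds, since failure to start and slower travel are different effects.

8. Average the speeds within each rat and condition, and analyze the paired differences, giving their mean and 95% confidence interval.

Choose the number of rats from the variability of those differences in your pilot and the smallest slowing that would matter to you.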